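Read hastily, X-ray scattering can award a peptide many more metal ions than it binds. The method senses all the lanthanide in a peptide aggregate, and aggregates formed in excess salt probably hold some of that salt as well as the bound metal.

Sports scientists face similar bookkeeping. Subtract urine from fluid drunk, and a rich milk drink can look impressively hydrating, because water destined to leave in stool is scored as retained. Each measurement lumps two things together and reports them as one.

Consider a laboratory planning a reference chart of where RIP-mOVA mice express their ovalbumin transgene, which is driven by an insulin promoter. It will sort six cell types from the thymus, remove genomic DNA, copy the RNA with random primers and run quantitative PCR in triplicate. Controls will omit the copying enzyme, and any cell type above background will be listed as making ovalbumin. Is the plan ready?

The weak point is the jump from everything detected to one named product, since any unrecognised contributor swells the result. DNA can be transcribed in both directions, and only the sense RNA encodes the protein. Random primers copy antisense RNA too, and PCR cannot tell the copies apart. Like the salt and the stool water, antisense would slip past the routine correction, and the chart could list cells that make no ovalbumin.

The plan needs amending. In this line, ordinary PCR measurements find the transgene's RNA in several antigen-presenting populations, including dendritic cells. In RIP-OVAhi mice, which share the promoter, only mature medullary epithelial cells register. Antisense is a plausible but unconfirmed reason, so each line needs testing strand by strand. Copy sense RNA with the reverse primer and antisense with the forward primer in separate tubes, include no-primer and nontransgenic controls, and check the chart by probing tissue sections for sense RNA alongside cell markers.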